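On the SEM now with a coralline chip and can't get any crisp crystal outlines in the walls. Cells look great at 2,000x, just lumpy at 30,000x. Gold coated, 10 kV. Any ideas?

My best bet is that you're seeing the gold, which can bury crystals this small. Check in this order:

1. Look at bare tape at 30,000x. Matching lumps implicate the coating, so snap a fresh face and use 3 to 5 nm of platinum or iridium, or thinner gold if that's all you have.
2. If dust looks soft too, try 5 kV, a smaller spot and a 5 mm working distance, then refocus and stigmate at 50,000x. On a tungsten instrument, stay near 10 kV.
3. If only the walls look lumpy, suspect organic film or etching. Find a cleanly broken wall, avoiding cell linings. If it's Lithophyllum, try the hypothallus (basal, or overgrowing old conceptacles), since primary wall plates often look granular elsewhere. This doesn't always hold, so compare tissues on your chip. Failing that, bleach a spare chip for ten minutes, rinse briefly, dry and refracture.

If nothing helps, try a field emission SEM.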